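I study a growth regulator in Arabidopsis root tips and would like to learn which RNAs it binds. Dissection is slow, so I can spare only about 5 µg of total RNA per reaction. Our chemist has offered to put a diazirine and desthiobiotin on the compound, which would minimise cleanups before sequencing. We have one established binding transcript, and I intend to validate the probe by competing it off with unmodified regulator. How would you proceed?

Ask your chemist for an alkyne where the desthiobiotin would go, plus a diazirine-alkyne lacking the regulator. Adding the tag later sacrifices about half your material, but is preferable even with scarce RNA. During UV exposure, a tag or linker loosely touching other transcripts can get them captured too, enough to mask your binder. Your competition test could look fine throughout.

Refold the RNA, save an input fraction f, and give each probe 30 minutes to bind. After 15 minutes at 365 nm, precipitate. React for an hour at 37 °C with desthiobiotin azide (0.1 mM), CuSO₄ (0.5 mM), THPTA (2.5 mM) and ascorbate (5 mM). Precipitate again, denature, bind to streptavidin and wash stringently.

Pilot 10–100 µM probe by RT-qPCR on your binder and two unrelated transcripts:

Percent input = 100 × f × 2^(Ct_input − Ct_pulldown).

Take the dose giving the best binder-to-unrelated ratio. The regulator-free probe should retrieve almost nothing, and competition should lower only the binder. This pilot matters because the supporting evidence is narrow and bacterial. Then compare sequencing triplicates with the regulator-free samples.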